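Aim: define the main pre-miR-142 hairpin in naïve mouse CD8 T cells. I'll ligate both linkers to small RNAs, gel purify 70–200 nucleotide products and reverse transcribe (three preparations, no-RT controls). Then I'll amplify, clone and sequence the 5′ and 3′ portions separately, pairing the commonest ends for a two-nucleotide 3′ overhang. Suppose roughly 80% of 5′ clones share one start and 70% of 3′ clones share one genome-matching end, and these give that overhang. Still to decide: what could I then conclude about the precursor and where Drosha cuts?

Let's follow the hairpin. Drosha releases it from the primary transcript at roughly 60 nucleotides, with a 5′ phosphate and a 3′ hydroxyl. It can then be diced, trimmed or tailed, so we sample whatever is waiting at extraction. Both linkers can ligate to those ends, whereas most random breakage products have the wrong chemistry. With ordinary linkers the hairpin grows to roughly 100 nucleotides and sits inside our gel window, while ligated mature microRNAs mostly fall below it.

What gets left behind? A recessed 5′ end ligates less readily, and a tight stem can hinder reverse transcription, so clone percentages need not equal cellular percentages exactly. However, that ligation bias should work against the canonical hairpin. It is an unlikely way to manufacture dominant ends that also fit Drosha's geometry. The no-RT controls cover stray DNA.

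Next we amplify the two portions separately and lose the link between them. Could our favourite ends belong to different molecules? Both come from the same doubly ligated pool, so if 80% have one start and 70% have one end, at least 80 + 70 − 100 = 50% must have both. Independence would give 56%, and the maximum is 70%. The two PCRs would have to be substantially skewed to displace that pairing, and nothing here suggests they are. We also picked the ends by frequency, so their two-nucleotide overhang is real supporting evidence.

We can conclude that the main recovered pre-miR-142 hairpin runs between those two ends, making up roughly 50–70% of the library's precursor molecules. Drosha's principal cuts are then inferred to lie immediately before that 5′ start and immediately after that 3′ end. The minority ends could reflect alternative cleavage or later trimming and tailing, and we cannot pair those confidently without full-length clones.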